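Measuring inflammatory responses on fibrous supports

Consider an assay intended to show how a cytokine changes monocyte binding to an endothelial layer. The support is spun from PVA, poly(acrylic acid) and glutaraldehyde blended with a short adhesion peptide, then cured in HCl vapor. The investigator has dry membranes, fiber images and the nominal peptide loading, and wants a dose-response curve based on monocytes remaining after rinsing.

Nominal loading does not determine how much peptide cells encounter, because cured fibers release it into water or medium. Washing first therefore leaves adhesion at plain PVA levels, and lost endothelium can masquerade as reduced monocyte binding.

Make the first soak 1 M NaOH, which is corrosive, for 12 hours at room temperature. No separate coupling is required. Follow with medium washes until the pH remains normal. Since only one formulation supports this procedure, confirm that endothelial layers survive the assay rinses, including alkali-treated, peptide-free controls, before fitting any curve.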